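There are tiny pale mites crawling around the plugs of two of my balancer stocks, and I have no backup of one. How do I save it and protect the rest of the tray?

You can very likely save it by repeatedly transferring the adults to fresh food. These are probably food mites, which mainly thrive in old cultures.

1. Isolate both stocks today, away from the fly room, standing the vials in shallow soapy water.

2. Check adults from the irreplaceable stock under a scope, and split mite-free flies between two or three fresh vials, ideally with ten females and five males each. Use tight, dense plugs, and clean the pad and brush afterward.

3. Transfer them every two days for four or five rounds. Keep the original and early vials quarantined until later ones produce offspring with the right balancer markers.

4. If adults are scarce or mites persist, rinse and brush some pupae clean, inspect them and move them to fresh food.

5. Replace the other stock from its backup once you've checked that it is clean. Freeze discarded vials at -20°C for 48 hours.

6. Flip the remaining stocks into a clean tray, wash the old one in hot soapy water, and wipe the shelf with 70% ethanol. Inspect plugs and pupal cases twice weekly, and discard cultures by three weeks at 25°C.

End quarantine after two clean generations, then keep a duplicate somewhere else.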